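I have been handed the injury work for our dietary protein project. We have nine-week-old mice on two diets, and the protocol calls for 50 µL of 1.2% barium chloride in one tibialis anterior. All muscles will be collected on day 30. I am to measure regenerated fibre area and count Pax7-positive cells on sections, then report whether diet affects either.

That volume makes me pause. It would matter if I were sorting cells or timing their first division within two days, because 50 µL kills many more satellite cells than 10 µL and slows the survivors. But my only collection is on day 30. Proliferation evens out by about day four, and satellite cells behave similarly at a month with either volume. What I need is thorough fibre damage, so that spared fibres do not muddy my area measurements. I will keep 50 µL for both diets and follow the protocol as written.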